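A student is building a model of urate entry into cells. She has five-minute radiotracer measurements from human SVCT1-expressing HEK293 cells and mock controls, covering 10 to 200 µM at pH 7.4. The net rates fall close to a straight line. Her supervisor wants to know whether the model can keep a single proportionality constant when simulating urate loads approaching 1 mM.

**1. What additional measurement does the decision require?**

She needs rates at millimolar concentrations, because a line at low concentrations says little about where saturation begins. Urate dissolves poorly at neutrality, but pH 10 permits 1.5 mM.

**2. How much transport should she expect to retain at pH 10?**

She should expect approximately all of it. Penalties for dianion formation and stress wrongly predict losing over half during five minutes. Since the supporting data are few, she should compare mock-subtracted clearance (rate divided by concentration) at 10 µM in sodium-matched buffers, using 20 mM CAPS at pH 10. She proceeds if uptake is linear with time, cells remain intact, and the ratio's confidence interval sits close to one.

**3. How does the result inform the model?**

She fits the alkaline series to v = Vmax × S/(Km + S). A proportional model overpredicts by the factor 1 + S/Km, roughly 1.7 at 1 mM if Km is 1.5 mM. That Km is imprecise and specific to pH 10, so she should cross-check it through urate inhibition of ascorbate uptake at pH 7.4.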